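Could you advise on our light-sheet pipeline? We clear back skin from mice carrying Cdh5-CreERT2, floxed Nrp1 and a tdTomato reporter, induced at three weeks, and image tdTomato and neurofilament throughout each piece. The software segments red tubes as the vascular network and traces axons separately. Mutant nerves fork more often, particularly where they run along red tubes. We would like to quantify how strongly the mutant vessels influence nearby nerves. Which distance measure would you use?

Hold off on distances, because some red tubes are probably the nerves' own sheaths. Skin perineurium expresses VE-cadherin and recombines with your driver, so your mask could place a nerve at zero distance from a vessel that isn't there. The sheath may also have lost Nrp1. Receptor loss there can affect branching, though the evidence is slim and concerns Alk1.

1. Add CD31 and check individual confocal planes through large bundles. Reclassify red, CD31-negative sleeves around axons and S100β-positive Schwann cells as perineurium.

2. Sort on tdTomato and ask whether the Krt19-positive, Pecam1-negative cells normally express Nrp1 and lose it after induction.

3. If they do, separate the candidates genetically. This matters most, since even perfect segmentation cannot locate the cause. Delete with Krt19-CreERT and count forks per labeled nerve against reporter-bearing controls at the same hair cycle stage. Inspect the follicles, which this driver also targets. Extra forks support a sheath contribution, while no change could reflect its sparse labeling.

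Credit vessels only after reproducing the effect with a driver that demonstrably leaves perineurium untouched. For now, your result concerns Cdh5-expressing cells.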